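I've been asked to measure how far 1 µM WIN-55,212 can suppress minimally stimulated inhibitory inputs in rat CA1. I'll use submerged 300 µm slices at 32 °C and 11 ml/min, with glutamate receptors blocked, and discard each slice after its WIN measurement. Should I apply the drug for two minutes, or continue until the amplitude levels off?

A long exposure to something lipophilic makes me think about carryover, since such compounds wash out badly, probably after collecting in the tissue. That matters when an input is classified with WIN and then tested with a second drug. In that design, two minutes at 1 µM gives a partial dip that can clear with about five minutes of fast washing.

But carryover needs a later measurement to spoil, and these slices have none. WIN may well remain in them, yet it can't change a value that I've already taken. Stopping early, on the other hand, would probably understate the suppression that I'm meant to report.

I'll use the ordinary long application: five minutes of baseline, then WIN for ten minutes or more until the response is steady. I'll compare the plateau mean with the baseline mean, including failures in both.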